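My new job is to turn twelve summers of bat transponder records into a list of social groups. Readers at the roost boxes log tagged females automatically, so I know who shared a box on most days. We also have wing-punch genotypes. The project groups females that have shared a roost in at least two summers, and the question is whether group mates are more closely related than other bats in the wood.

The standard move would be to run that rule across the whole archive, but it can only gain links. If two groups gradually moved in together, I would label them one from the start and might dilute their relatedness. Removing an occasional visitor would not help, because a merger creates many connections.

So I need one network per well-recorded summer for each provisional group. I will weight pairs by 2x/(a+b), taking x as days in the same box and a and b as days each bat was detected. Then I will split the networks by leading-eigenvector modularity, taking about 0.3 or more as a hint of real structure.

The deciding evidence will be how many days those subsets roosted together and apart each summer. A sustained shift to almost constant sharing means I retain both original groups and log the merger. Irregular sharing means one group with labelled subdivisions.

I am borrowing this from limited whale evidence, without a tested boundary between those outcomes. I will therefore compare kinship results with the subsets combined and separated.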